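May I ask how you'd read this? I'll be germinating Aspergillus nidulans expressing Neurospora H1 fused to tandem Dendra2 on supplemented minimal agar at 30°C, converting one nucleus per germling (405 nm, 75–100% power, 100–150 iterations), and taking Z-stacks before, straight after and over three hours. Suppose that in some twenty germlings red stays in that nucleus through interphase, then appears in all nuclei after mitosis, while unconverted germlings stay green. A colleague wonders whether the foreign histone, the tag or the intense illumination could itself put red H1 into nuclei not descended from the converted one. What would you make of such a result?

Consider what a converted H1 molecule experiences. Its Dendra2 has been irreversibly changed to red, while newly made protein is green. During interphase it repeatedly binds and leaves chromatin, but the nuclear envelope and active import keep it in one nucleus. At mitosis, Aspergillus nidulans partly disassembles its nuclear pores, and nuclei sharing a cytoplasm divide nearly together. For several minutes, unbound H1 can escape and diffuse along the germling, then be captured by other nuclei as import resumes.

The intense illumination could damage the envelope or convert neighbouring nuclei. However, stray conversion would show in the immediate Z-stack, and an envelope leak should begin soon after exposure. Instead, the red stays confined and the cell proceeds through mitosis. Unconverted germlings remaining green also argue against conversion by routine imaging or spontaneous reddening.

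The foreign histone or bulky tag could weaken chromatin binding and so increase the amount exchanged. Neither makes red protein elsewhere, however, and the tandem tag should, if anything, hinder passage through pores. Free cleaved fluorophore would not be expected to remain nuclear throughout interphase and then concentrate in nuclei again. These modifications could affect the extent of exchange, but are unlikely to create its mitotic timing.

The result therefore supports real movement of tagged H1 between nuclei sharing a cytoplasm, at or just after mitosis. Inheritance alone would give only two red daughters after one division, so red in the others demonstrates transfer. Native H1 probably behaves similarly, although its extent of exchange would require tagging the endogenous protein.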